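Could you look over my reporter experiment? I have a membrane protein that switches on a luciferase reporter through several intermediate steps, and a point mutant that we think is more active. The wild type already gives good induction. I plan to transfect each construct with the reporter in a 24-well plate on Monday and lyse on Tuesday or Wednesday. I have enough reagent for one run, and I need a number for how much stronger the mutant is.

The detail that matters is that your wild type is already active. When overexpressed, it may drive the response to its ceiling by Tuesday, catching up with a mutant that is really about three times as strong. Those intermediate signaling steps are not sufficient reason to wait.

Lyse on Monday, about 9 hours after adding the transfection mix. Use 100 ng of effector and 100 ng of reporter per well, and include control wells with a neutral plasmid in place of the effector. Divide each variant's signal by the control signal from that harvest, then divide mutant induction by wild-type induction. Immunoblot parallel wells to confirm equal protein levels.

If you can spare wells, add a 24-hour series, doubling the effector from about 6 ng until the signal plateaus, with reporter and total DNA fixed. Trust conditions where both variants clearly exceed the control and are still rising.

Nine hours is a starting point with limited evidence behind it, so go somewhat later next time if signals sit near baseline. Report the ratio with its time and dose.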